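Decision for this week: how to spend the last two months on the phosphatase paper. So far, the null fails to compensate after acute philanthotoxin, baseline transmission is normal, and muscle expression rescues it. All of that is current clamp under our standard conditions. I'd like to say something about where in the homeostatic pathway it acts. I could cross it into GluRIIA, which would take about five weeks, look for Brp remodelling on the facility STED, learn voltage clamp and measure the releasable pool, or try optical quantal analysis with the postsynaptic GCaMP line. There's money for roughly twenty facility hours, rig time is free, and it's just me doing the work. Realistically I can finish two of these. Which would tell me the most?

I'd do voltage clamp and the GluRIIA cross. I assume your standard saline has 0.3 to 0.5 mM calcium. Some mutants fail there yet compensate at physiological calcium, even when the gene acts in muscle and baseline is normal, so you can't yet tell whether yours fails to induce PHP or to express it.

1. Start the cross this week, with backup vials. Five weeks leaves about three to record wild type, both single mutants and the double at your usual calcium and 1.5 mM, aiming for 12 to 15 cells from at least six larvae each. Where acute PHP fails, a block in the double suggests a shared step, while normal compensation suggests a role specific to acute PHP. Check the chromosome now, because needing a recombinant with GluRIIA on the second could use up your margin.

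2. Meanwhile, learn voltage clamp, since large EPSPs sum nonlinearly. Record wild type and null at 1.5 mM calcium, magnesium unchanged, with and without ten minutes of 20 µM PhTx. A persistent block shows a requirement at both concentrations, though not which stage fails. If PHP returns, incubate with toxin in low calcium, switch to 1.5 mM and record immediately. Full compensation then argues for intact induction with calcium-sensitive expression. Pool measurements can wait, as reliable trains take several weeks.

Brp imaging is my fallback if the cross is too slow. Stain both genotypes, with and without PhTx, together, use six to eight larvae each and analyse blind, by animal. Confirm the wild-type intensity increase on a confocal, then allow about four STED hours for setup and sixteen for data. Absent remodelling would put the phosphatase upstream of that change, while intact remodelling would mean some signal still arrives. Optical quantal analysis is worth the setup only if your claim concerns individual release sites or Ib versus Is inputs.

If you haven't tested neuronal rescue or muscle RNAi, fit one in while you wait, since the postsynaptic argument carries the paper.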